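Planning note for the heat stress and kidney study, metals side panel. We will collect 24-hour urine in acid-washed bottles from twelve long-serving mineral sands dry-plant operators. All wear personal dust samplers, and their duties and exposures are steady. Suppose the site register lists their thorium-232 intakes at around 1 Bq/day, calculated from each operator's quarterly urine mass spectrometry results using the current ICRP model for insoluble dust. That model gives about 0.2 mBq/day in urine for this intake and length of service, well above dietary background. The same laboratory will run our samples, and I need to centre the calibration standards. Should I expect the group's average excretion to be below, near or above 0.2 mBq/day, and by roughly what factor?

The obvious worry is that the model may be wrong for mineral sands. Thorium locked in resistant grains could dissolve much more slowly than the default assumes, and particle size could shift lung deposition. If your 1 Bq/day had come from the personal dust samplers, either could put real urinary excretion far from the prediction.

Your register, however, was calculated from urine. The laboratory measured excretion, and the model converted that to intake. Running the same model forward for the same service history essentially returns the original measurements. If it overstates transfer to urine tenfold, the registered intake is tenfold too low, and the errors cancel. The true intake could therefore be quite different without affecting your standards.

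Could those original measurements reflect something other than the operators' usual excretion? Diet is too small a contributor at this level. Dust contamination of the quarterly samples is possible, and cleaner collections would then read lower, but nothing you describe points to it. Any steady analytical bias should carry over, since the laboratory is the same. Long service and steady duties also make a large change since the last results unlikely, and averaging twelve people softens daily variation.

Heat stress could concentrate the urine, but that affects thorium per litre much more than thorium per day. At about 4 Bq per milligram of thorium-232, 0.2 mBq corresponds to roughly 50 ng. In one to two litres of urine, that gives 25 to 50 ng/L before any dilution for analysis.

Expect the group average to be near 0.2 mBq/day, a factor of about one, and probably within twofold. Centre the standards on about 50 ng/day, or roughly 35 ng/L in undiluted urine. I am fairly confident, because that figure effectively restates what this laboratory has already measured in these operators.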